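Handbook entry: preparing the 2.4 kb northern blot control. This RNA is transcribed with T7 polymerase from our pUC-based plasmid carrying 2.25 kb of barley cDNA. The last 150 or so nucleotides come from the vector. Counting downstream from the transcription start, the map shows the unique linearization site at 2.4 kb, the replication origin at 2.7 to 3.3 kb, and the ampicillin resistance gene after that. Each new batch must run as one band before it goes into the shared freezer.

Use the standard run-off procedure.

1. Compare the cut position with the map. Vector sequence deserves this check because a pUC-type origin can stop roughly half of the T7 polymerases that cross it, despite having no annotated terminator. Here the template ends 0.3 kb before the origin, so the polymerase never reaches it and no redesign is needed.
2. Digest the plasmid completely and check an aliquot beside uncut DNA, because surviving circles let transcription continue past the intended end.
3. Clean up the digest to remove enzyme and salts. There is no need to remove the backbone, since an origin outside the transcribed region does not affect the RNA.
4. Transcribe under the usual conditions, then treat with DNase so that template cannot be mistaken for product.
5. Run a sample on a denaturing gel with an RNA ladder, because folding distorts apparent size. Store the batch if it gives one band at 2.4 kb.

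Repeat the map check if anyone moves the cut farther downstream to make a longer control.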